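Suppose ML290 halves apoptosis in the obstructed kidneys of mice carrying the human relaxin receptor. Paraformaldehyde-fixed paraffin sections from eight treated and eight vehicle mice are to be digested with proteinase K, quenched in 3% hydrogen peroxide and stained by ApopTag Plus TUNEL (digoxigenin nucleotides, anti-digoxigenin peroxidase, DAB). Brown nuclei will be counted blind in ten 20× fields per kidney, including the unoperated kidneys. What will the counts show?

TUNEL uses terminal transferase to add labelled nucleotides to the DNA ends that become abundant during apoptosis. Proteinase K makes those ends accessible in fixed tissue, and the antibody's peroxidase deposits brown DAB over the labelled nuclei. The count should therefore follow the number of cells dying at the time of collection.

The main thing to consider is background, because false positives added to both groups would shrink the apparent benefit. For illustration, true counts of 20 and 10 per field would become 30 and 20 with ten false positives each, making a halving look like a reduction of one third. Kidney might seem prone to this, since its tubules are rich in biotin and its red cells and infiltrating leukocytes have peroxidase activity.

Neither source should contribute much here. Detection uses digoxigenin, so there is no avidin or streptavidin for tissue biotin to bind. The 3% hydrogen peroxide quenches endogenous peroxidase, and counting only nuclei excludes residual colour in red cells or cytoplasm. The unoperated kidneys go through the same fixation and digestion, so they would also reveal any widespread labelling caused by processing. Obstruction normally raises cell death far above that low baseline, leaving ample room to see a halving.

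Blind counting keeps the scoring threshold comparable between groups. The ten fields should be averaged into one value per kidney, giving eight independent values per group, which should resolve a twofold difference with moderate variation between mice.

The unoperated kidneys will show very few brown nuclei in either group. Obstructed kidneys from vehicle mice will show many more, largely in the tubules and interstitium, and obstructed kidneys from ML290-treated mice will show roughly half as many as those from vehicle mice.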